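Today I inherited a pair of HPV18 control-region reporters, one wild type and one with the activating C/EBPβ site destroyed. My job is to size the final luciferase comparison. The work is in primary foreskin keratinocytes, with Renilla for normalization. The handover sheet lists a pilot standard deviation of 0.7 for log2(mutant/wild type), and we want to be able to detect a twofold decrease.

Is there any reason to doubt that a decrease could appear? There would be if the host could not activate through this site. That is the worry with C33A, where such mutants can look like wild type, perhaps for lack of BRM and BRG1, even though added C/EBPβ stimulates the promoter. No sample size would rescue that design.

My cells are primary keratinocytes, though, which support this activation. A decrease of roughly 2.5- to 4-fold is a reasonable expectation, so twofold is a sensible, conservative target. I can use the ordinary power calculation and keep the host.

For 80% power at a two-sided 5% level, I need about n = 8(s/d)² + 2. With the standard deviation s = 0.7 and the log2 effect d = 1, that comes to 5.92. I will book six independent experiments, pair the constructs in each, and test the mean log2 ratio against zero.

Effects are not consistent across laboratories, so I will check my expectation against the resulting estimate and its confidence interval.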